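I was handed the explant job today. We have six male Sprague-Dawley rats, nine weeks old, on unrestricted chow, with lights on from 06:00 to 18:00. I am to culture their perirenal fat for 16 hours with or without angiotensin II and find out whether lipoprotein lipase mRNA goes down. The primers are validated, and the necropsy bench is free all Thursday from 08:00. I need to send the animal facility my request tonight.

A rushed 08:00 harvest could have me calling the hormone inactive when the fat simply wasn't ready to respond. That slot is untested and only two hours past lights-on, when even fed rats give unresponsive tissue, probably because the relay protein phospholipase C β4 is low. I want six hours past lights-on, so I'll request euthanasia from 12:00, with later animals following directly. Chow stays in every cage, since fasting also removes the response. Support for this window is thin, so I'll request extra rats to compare 06:00 with noon.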